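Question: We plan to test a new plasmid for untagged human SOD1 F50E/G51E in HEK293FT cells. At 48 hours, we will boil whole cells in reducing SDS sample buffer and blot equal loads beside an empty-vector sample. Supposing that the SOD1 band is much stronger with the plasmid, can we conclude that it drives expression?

Best answer: Endogenous SOD1 would be most people's concern, but your empty-vector lane accounts for it. A subtler issue is that redesigned proteins can change solubility unprompted, which misleads anyone interpreting the fraction they land in. This monomer folds nearly normally when purified and looks soluble as a fluorescent fusion, yet under your conditions it becomes about as detergent-insoluble as A4V. That is why pelleting alone cannot show its recruitment by a mutant.

The same will probably happen in your cells, but your conclusion doesn't depend on fractions. You load everything together, and soluble or not, the extra protein had to be expressed. So yes, a stronger band would answer your question. Run the blot as planned.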